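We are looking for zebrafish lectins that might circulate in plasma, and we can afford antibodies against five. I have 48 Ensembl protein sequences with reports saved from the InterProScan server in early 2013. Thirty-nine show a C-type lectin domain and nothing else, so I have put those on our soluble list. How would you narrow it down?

Retest those 39 before buying anything, because some may be membrane receptors. Many Ensembl proteins are identical to UniProt records, and at that time the server could return domains for such sequences while quietly leaving out their helices. The cause was said to be a license restriction. Altering just one amino acid made the helices appear, which suggests that recognized sequences were getting stored answers. Your blank reports therefore leave solubility undetermined.

Start by feeding all 48 unedited sequences straight into TMHMM and SignalP. You need both, since missing signal peptides are equally suspect and you want secreted proteins.

Then inspect the gene models against transcripts and related lectins, because a missing terminal exon can take an anchor with it. Look carefully at N-terminal helices, which could be either cleaved signals or retained anchors. Choose your five from complete proteins with a predicted signal peptide and no helix in the mature chain.

This warning rests on limited practical experience. You can check today's server with a known UniProt membrane receptor and a copy differing at one residue. If only the copy gets a helix, the server is affected.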